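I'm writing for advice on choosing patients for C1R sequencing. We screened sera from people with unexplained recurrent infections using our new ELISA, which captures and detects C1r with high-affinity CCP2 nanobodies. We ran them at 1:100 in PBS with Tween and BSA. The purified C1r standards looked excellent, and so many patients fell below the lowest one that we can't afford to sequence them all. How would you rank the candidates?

Hold off on ranking, since normal serum can also look deficient in this assay. Its C1r is bound up with C1s and C1q, probably beyond your nanobodies' reach however high their affinity, and 1:100 in plain buffer may leave it that way.

First, repeat the screen with 5 mM EDTA in the sample and standard diluent to strip out the calcium that this complex needs. Next, since the fix has had little validation, include healthy serum and purified C1r with and without chelator. Only the serum should rise. Finally, shortlist patients who stay low once healthy serum reads clearly.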